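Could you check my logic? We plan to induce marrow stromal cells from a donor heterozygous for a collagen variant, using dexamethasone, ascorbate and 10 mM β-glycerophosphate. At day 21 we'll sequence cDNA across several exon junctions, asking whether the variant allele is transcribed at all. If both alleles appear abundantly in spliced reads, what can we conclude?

Genomic contamination is the usual worry, but spliced reads dispose of that.

Your medium does drive a process hard, and past an optimum, harder driving returns less. Bacterial extracts, for instance, lose protein-making activity when sonicated excessively. Here, β-glycerophosphate can release excess phosphate, varying with donor, culture age and feeding, which shifts osteoblast markers and degrades mineral. Labs' results are mixed, so anyone comparing those outcomes should check, using 3 mM sodium phosphate and a calcium-to-phosphate ratio.

To mislead you, though, phosphate would have to affect something your answer rests on. It may well change how much collagen the cells make, but it cannot write the donor's variant into a transcript. You are asking only whether that transcript exists. Keep your medium and sequence as planned. Abundant spliced reads carrying the variant would show that the allele is transcribed in these cultures.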